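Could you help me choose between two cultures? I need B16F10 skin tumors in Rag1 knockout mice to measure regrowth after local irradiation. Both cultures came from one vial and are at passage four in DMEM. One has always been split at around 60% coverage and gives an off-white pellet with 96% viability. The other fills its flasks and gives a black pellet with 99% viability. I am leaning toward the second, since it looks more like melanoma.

Use the off-white culture and discard the black one. Pale B16F10 cells generally establish better tumors, whereas blackening in full flasks signals an overgrown, dendritic state that viability stains miss. Poor growth from those cells could leave you little to irradiate.

Expand into extra flasks so that confluence stays under 80% at each passage, and check that every pellet remains gray to white. Should one turn black, start from a new vial however good the live count is. This guidance comes from one laboratory, so verify tumor establishment in your knockouts on day 4.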